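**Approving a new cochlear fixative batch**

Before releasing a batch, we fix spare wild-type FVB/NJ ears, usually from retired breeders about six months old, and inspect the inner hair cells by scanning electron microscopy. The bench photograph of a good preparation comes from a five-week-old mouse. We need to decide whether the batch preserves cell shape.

1. Fix same-age FVB/NJ ears with a trusted batch. Cuticular plates can grow and form small knobs by approximately four months despite good hearing, so the photograph could condemn sound fixative.

2. Judge matching cochlear regions against these controls at one tilt. Evidence for the age change is confined to one colony, so confirm it here.

3. Send questionable bulges for radial sectioning and transmission electron microscopy, because surfaces can make aging look like harmful swelling. Expect normal plates to be dense throughout, and investigate broken or displaced ones.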